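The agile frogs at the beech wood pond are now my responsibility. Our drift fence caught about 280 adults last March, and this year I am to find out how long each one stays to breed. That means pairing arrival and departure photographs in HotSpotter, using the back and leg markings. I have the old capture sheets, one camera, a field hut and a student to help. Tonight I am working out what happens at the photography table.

The frog must be underwater for the picture, with the student holding its ankles and easing its hind legs back into one standard pose. Blotting it and letting it sit would be quicker, but folded legs conceal bands, and skin relief throws shadows even in shade. HotSpotter could then pair two strangers by their shadows. Immersion suppresses both shadows and gloss, while the grip stops swimming from changing the pose. Together they should put nearly every true match first.

So I need a rinsing bath and an unpatterned tray with enough amphibian-safe water to cover a frog, changed whenever it gets gritty or bubbly. Dips will be brief, with the back uppermost, the knees slightly flexed, nothing twisted and the shins visible. I will block direct light, wait out the ripples and shoot straight down without flash. Afterwards I will adjust exposure and select the whole frog, head upwards.

This is established for only one population, so I will check the ranks of verified recaptures against our full catalogue before trusting first suggestions.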